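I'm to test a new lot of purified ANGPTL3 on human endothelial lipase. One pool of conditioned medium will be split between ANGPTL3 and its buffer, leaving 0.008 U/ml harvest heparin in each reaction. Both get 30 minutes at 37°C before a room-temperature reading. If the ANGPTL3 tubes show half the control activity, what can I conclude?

A fragile enzyme will be sitting warm, and loss during a wait can pass for a biological effect. Plant roots, for instance, look insensitive to long chitin fragments because they digest them during the test. Here I think of heparin, which at 1 U/ml shortens this lipase's half-life from about 25 to 15 minutes while blocking ANGPTL3.

To imitate inhibition, though, that decay needs a baseline with less heparin or a shorter incubation. My tubes share one pool and one clock, so background loss is already in the control. Nor does 0.008 U/ml interfere with ANGPTL3.

I'll use the ordinary calculation, 1 − (treated activity / control activity), and conclude that this lot inhibits by 50% at the dose and time tested.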